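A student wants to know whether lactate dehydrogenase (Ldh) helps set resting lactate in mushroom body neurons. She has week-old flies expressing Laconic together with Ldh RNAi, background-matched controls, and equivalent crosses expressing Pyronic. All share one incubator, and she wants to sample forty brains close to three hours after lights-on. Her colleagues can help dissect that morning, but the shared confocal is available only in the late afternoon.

**1. How can she get a valid comparison on this schedule?**

She can fix the brains in the morning and image them later. Insisting on live tissue would force her to change the sampling time or leave explants waiting for hours. Although fixation might seem certain to erase the signal, relative resting differences remain detectable after brief cold fixation, possibly because the sensor's conformation is preserved.

She should dissect in PBS, keeping the delay short and equal between groups, and fix in ice-cold 4% paraformaldehyde for one duration between 30 and 45 minutes. After rinsing, she mounts everything in the same medium and images the sensor's own fluorescence. She excites near 458 nm, collects donor and acceptor emission, and corrects background by linear unmixing. She then calculates R = YFP/CFP for each lobe, with each brain as one replicate. Pooling lobes could hide a local effect.

**2. What pattern should she expect, and what would it mean?**

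Both sensors lose FRET on binding, so higher R means less metabolite. In the Ldh-rich γ lobes, knockdown should raise Laconic R and lower Pyronic R. Less lactate with more pyruvate suggests that these neurons normally use Ldh to maintain a resting lactate pool, although neurons are often assumed to consume lactate.

**3. What would make the result trustworthy?**

She should bathe fresh brains in 40 mM lactate or PBS alone and process them identically, including the wait before imaging. Lactate must lower Laconic R, or a null result is uninterpretable. That shift and the scatter between brains guide sample size. The α lobes, where Ldh is scarce, should not change. Opposite shifts in the two sensors argue against a shared artifact, since their fluorophores are the same. The supporting evidence is limited to adult mushroom bodies, and she should claim only relative differences, without inferring concentrations or flux.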